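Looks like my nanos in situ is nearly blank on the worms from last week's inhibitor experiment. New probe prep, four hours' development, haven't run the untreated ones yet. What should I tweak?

Don't tweak anything until you've run the untreated worms with the same probe. The inhibitor may have removed the nanos-expressing cells, so blank could be your result.

If the samples haven't been stopped and postfixed, keep developing in fresh substrate, overnight at 4°C if needed, since four hours can be short for nanos. Then run treated and untreated worms together for the same time, including a trusted probe.

If untreated worms show nanos and the trusted probe works in both groups, the loss is probably real. If only nanos fails in both, check the new probe on a gel, confirm it is antisense and labelled, and remake it if doubtful. If everything is blank, replace the antibody and substrate, then check fixation and permeabilisation.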